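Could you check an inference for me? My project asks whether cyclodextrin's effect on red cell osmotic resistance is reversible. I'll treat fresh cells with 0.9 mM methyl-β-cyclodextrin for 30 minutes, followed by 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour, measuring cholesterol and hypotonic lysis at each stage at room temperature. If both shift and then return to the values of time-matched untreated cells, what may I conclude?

With any rescue, I look for a gap between what is measured and what is claimed, since a convenient marker can recover while a more exacting function stays broken. Your treatment has such a gap for deformability. Content comes back while rim cholesterol domains and filterability do not, so those experiments need domains counted and located in live cells.

That error requires a stand-in for the outcome, though. Your outcome is osmotic resistance, and your lysis curves measure it directly. It is also a property that does recover with this regimen. Go ahead as planned, comparing the salt concentration that gives half lysis within each donor. If the results are as you suppose, report that add-back restores cholesterol content and reverses the change in osmotic resistance.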